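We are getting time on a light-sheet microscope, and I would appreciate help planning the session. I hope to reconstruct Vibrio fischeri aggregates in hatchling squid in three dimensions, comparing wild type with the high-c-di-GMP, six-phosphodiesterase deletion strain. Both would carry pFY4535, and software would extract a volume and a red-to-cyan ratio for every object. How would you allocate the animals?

Reserve a separate group for each strain labeled only with constitutive GFP. In squid, pFY4535 leaves your deletion strain in small, loose groups instead of aggregates. The cells really are arranged differently, so better optics will still understate its aggregation.

Match doses, image at 3 hours, and take volumes and counts from the GFP animals, counting empty ones as zeros. Interpret wild-type ratios where sensor and GFP morphology agree. For the deletion strain, whose loose groups may be unrepresentative, report the GFP reconstructions and withhold the host ratio.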